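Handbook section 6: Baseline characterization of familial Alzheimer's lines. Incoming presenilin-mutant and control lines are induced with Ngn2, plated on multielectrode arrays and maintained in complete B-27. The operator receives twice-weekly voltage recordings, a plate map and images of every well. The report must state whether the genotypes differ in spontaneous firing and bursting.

These recordings arise when action potentials produce brief voltage changes at nearby electrodes, so they reflect cell coverage and maturity as well as excitability.

1. Confirm the endpoint, because it determines the medium. In respiration comparisons, antioxidant-rich feeding can conceal reduced spare capacity in presenilin mutants. Those experiments call for B-27 minus antioxidants from day 5, and the deficit may need until day 20 with Ngn2 alone, versus day 12 with miR-9/9* and miR-124. Findings vary between laboratories, so anyone measuring respiration should verify this against complete-medium wells.
2. Continue with complete B-27 here. This report concerns electrical activity, for which routine medium is suitable.
3. Inspect the images, since bare electrodes can make a healthy culture seem quiet.
4. Apply one spike threshold rule and one burst definition throughout, so that settings cannot create a difference.
5. Divide spike and burst counts by recording time, and compare genotypes at matched ages across independent inductions, since activity changes with age and batch. Report the outcome as usual.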